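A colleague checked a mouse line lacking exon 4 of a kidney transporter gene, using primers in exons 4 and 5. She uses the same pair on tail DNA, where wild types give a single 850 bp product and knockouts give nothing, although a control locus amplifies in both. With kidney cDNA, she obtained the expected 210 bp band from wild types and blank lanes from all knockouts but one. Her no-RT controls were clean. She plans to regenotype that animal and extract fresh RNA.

The telling detail is that these very primers amplify nothing from knockout genomic DNA. A true knockout can give a normal-sized RT-PCR band when the genome carries a transcribed retrocopy, a spliced mRNA reinserted elsewhere as DNA. Such a copy can retain both primer sites, and no-RT controls do not reveal its RNA. However, it would also give a product of about 210 bp from tail DNA in both genotypes. She sees only the intron-containing product, and only in wild types, while the control locus shows that the knockout DNA is amplifiable.

Her plan is therefore right, and she has no need for a digest to distinguish gene copies. She should regenotype the odd animal from a fresh biopsy, extract RNA from another piece of its kidney, and repeat the reaction with water, no-RT and housekeeping controls. Misgenotyping, a sample swap or contamination is the likely explanation.

Provided their cDNA amplifies, the blank knockouts can be read as lacking transcripts containing exons 4 and 5. Testing for transcripts that skip exon 4 requires primers outside the deletion.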